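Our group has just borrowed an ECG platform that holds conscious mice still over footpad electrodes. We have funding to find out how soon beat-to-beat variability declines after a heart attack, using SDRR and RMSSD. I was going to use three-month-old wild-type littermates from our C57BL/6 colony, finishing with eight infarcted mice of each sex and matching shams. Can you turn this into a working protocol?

Your choice of mouse matters most. When held still, C57BL/6 animals usually have a fast, steady heartbeat, leaving almost no variability for infarction to take away. Plan around a C57BL/6 × 129 F1 cross such as B6129SF1/J. Hybrid baselines run roughly three- to fourfold higher and can sink by 60–80%.

Support for this is limited, and experience elsewhere is inconsistent, so test it on the borrowed platform. After your usual acclimatisation, take ten-minute traces from several hybrids and colony mice, and look for a severalfold difference. Then inject atropine at 0.5 mg/kg with propranolol at 1 mg/kg intraperitoneally and repeat ten minutes later. The backgrounds should converge if the difference is autonomic.

If both checks pass, use the hybrids' spread to power for a smaller decline than the one above. Only about half will survive infarction, so buy 2.5 males or two females per survivor. Your present target means 20 males and 16 females, in addition to shams.

Compare the groups at 3, 7, 14 and 28 days. Recordings on the first postoperative day are confounded by surgery and buprenorphine.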